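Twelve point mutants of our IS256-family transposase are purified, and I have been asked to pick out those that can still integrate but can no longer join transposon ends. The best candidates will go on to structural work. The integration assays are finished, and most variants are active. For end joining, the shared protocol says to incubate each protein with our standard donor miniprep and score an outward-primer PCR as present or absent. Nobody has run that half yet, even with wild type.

The phenotype I am looking for is a missing band, so I need conditions in which wild type reliably makes one. The miniprep worries me because it is supercoiled. ISCth4 favors supercoiled targets for integration but needs linearized donor for detectable Figure-eight formation. If ours behaves likewise, every integrating variant would appear to have exactly the defect we want.

I will therefore cut one large batch of donor at a single backbone site, with both ends and flanks preserved, before adding any protein. Wild type goes first, at submicromolar concentration, on equal amounts of cut and uncut donor. I will digest the uncut sample after stopping so that the PCR templates match. That precedent is a single enzyme, and this comparison will show whether it applies here.

Once sequencing confirms wild-type junctions on linear donor, I will choose an incubation time and screen the panel on that batch, with one-ended and no-protein controls. A mutant becomes a candidate only if it integrates yet repeatedly lacks junctions while wild type makes them alongside.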